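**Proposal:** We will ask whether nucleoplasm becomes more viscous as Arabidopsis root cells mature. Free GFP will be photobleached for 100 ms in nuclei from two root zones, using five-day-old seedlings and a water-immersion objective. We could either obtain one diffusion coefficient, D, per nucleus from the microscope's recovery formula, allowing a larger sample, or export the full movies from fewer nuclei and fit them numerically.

**Review:** The first option reads one fitted number as a property of the medium. That number can also move when a small subpopulation lags behind the rest, and a larger sample only makes the misreading more precise.

If mature nuclei hold a little slow GFP, it will stay under the laser, bleach disproportionately and drag out recovery. You would report thicker nucleoplasm although most molecules move as before. For roots this is only a suspicion, and even in cultured animal cells, labs differ on whether such a pool exists.

I would take the second option and check, because a slow pool of a few percent can lower the fitted D with the fast D unchanged. Model the 100 ms bleach and the delay before imaging inside each nuclear outline, since neglecting movement during bleaching also lowers D. Fit each zone with one component, tail included, and average the residuals across nuclei. Admit a second pool only where it removes a repeatable mismatch, looking particularly at the first frames. Then compare the zones on fast D and slow fraction separately.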